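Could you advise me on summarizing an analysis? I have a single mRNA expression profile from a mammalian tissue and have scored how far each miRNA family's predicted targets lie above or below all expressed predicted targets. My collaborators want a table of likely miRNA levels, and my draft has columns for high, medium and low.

Use two columns. Put families with significantly lowered targets in one-sided tests under "possibly abundant," and everything else under "no detected repression." Your medium and low columns imply a distinction these data cannot support, because miRNA levels are not detectably different between unshifted and raised sets. Both probably include many miRNAs too sparse to act.

Check the raised sets for long, GC-poor 3′UTRs, since gene characteristics may underlie their elevation. Evidence of lost repression would require following the same targets between conditions, such as with and without an inhibitor.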